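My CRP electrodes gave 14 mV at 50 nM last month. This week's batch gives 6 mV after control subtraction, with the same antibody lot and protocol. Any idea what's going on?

My best bet is less antibody on the surface, commonly because EDC or NHS has picked up moisture, if that is your chemistry. First compare the unsubtracted traces from both batches.

If the CRP electrode's response fell, remake a few with unopened coupling reagents, fresh thiol and freshly cleaned gold. If the control's response grew, replace the blocker and check for antibody carryover during spotting.

The other candidates are degraded CRP or saltier measurement buffer, which screens charge. Before recoating, try this week's electrodes with a new CRP aliquot and fresh buffer at last month's pH and conductivity. Recovery to about 14 mV clears the electrodes.

If neither helps, check the antibody by ELISA, since the same lot can still deteriorate in storage.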